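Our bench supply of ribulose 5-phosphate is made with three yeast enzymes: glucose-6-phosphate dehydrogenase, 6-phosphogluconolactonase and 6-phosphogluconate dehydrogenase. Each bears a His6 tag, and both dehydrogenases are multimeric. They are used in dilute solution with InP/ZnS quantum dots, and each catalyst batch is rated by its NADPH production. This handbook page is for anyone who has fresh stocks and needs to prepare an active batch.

1. Avoid premixing the proteins. They rapidly cross-link dots, so loading sequence probably governs how well intermediates pass between them.
2. Give buffered dots glucose-6-phosphate dehydrogenase, then lactonase, then 6-phosphogluconate dehydrogenase, allowing 10 minutes each for binding. Forward loading usually outperforms premixing, while backward loading underperforms it.
3. Make a second batch, delivering a third of the dots before each protein, because fresh surface can boost flux again.
4. Rate both against an otherwise identical premixed batch in triplicate and use the best, since the effect may not hold for every cascade.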